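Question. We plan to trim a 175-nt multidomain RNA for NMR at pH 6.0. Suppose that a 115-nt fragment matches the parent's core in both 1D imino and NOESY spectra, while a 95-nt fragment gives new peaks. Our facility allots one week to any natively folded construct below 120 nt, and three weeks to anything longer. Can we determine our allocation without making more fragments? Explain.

Model answer. The series stops at its first failure, which can hide smaller constructs that work, because a partly removed region may disrupt what remains. Proteins disabled by a partial deletion sometimes regain activity when the whole region goes, possibly because the remnant misfolds. In RNA, severed strands probably find new partners, so a fragment shorter than 95 nt could well be native again.

That would matter if we were claiming to have found the minimum. The allocation, however, depends only on having a native construct below 120 nt, and the 115-nt fragment qualifies. A successful 80-nt fragment would receive the same week, and further failures would take nothing away.

No more fragments are needed for this decision. Book one week for the 115-nt construct.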